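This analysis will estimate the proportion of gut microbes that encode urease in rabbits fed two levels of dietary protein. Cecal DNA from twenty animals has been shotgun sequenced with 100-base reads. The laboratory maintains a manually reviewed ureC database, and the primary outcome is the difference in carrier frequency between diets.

Each read spans only about 33 amino acids, so other proteins may inflate ureC counts despite reviewed references. We will therefore also count ureA and ureB, after confirming co-occurrence. Each gene's hits, divided by length and copies per carrier, will be normalized to average length-adjusted hits across universal single-copy genes.

A diet effect will be accepted only if all three subunits show similar abundances, lineages and responses. Discrepancies will prompt recalculation from shared lineages. If these persist, we will present all estimates, giving provisional preference to lower, taxonomically credible values.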